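A pharmacologist who sees no change in the messenger cAMP would naturally call a receptor inactive. Some receptors, however, drive one pathway that raises cAMP and another that lowers it. Disabling either pathway exposes the other.

Mouse behaviour sets a related trap. Engaged animals tend to change sides after a wrong choice, while disengaged ones keep picking one side. Pooling all trials hides the switching until the states are analysed apart. In each case, a net result conceals opposing activities.

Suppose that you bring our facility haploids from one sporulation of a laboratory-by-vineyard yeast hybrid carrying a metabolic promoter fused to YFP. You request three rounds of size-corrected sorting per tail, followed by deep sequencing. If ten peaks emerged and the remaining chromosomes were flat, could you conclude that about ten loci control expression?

A flat trace is also a net result, and balanced forces produce one just as absent forces do. Linked alleles that raise and lower expression correspond to the two pathways, or the two behavioural states. One meiosis seldom separates close neighbours, so ten could be a serious undercount. Reanalysis, which helps with mice, cannot supply missing recombinants.

Report ten detectable regions. For a fuller count, we recommend intercrossing before booking more sorts, which largely strengthen the peaks you have. Additional meioses can reveal new loci, probably because opposing neighbours are widespread. Take a large, unselected population through two more rounds of random mating and sporulation, and bring over a million haploids of one mating type. Success varies between laboratories, so compare both maps at the same false discovery rate, estimated from sorts that ignore fluorescence.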